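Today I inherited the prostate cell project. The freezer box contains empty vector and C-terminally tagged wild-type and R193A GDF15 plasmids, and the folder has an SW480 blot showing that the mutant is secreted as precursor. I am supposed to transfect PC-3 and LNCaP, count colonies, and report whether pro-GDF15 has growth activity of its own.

That blot only vouches for SW480. Caco-2 still produces mature-sized protein from R193A, possibly through residues 209–212, and I don't know what my lines will do. I'll scan the whole precursor for arginines separated by two residues, then blot reduced medium for the tag, using all three plasmids in both lines alongside SW480. Within each line, I'll compare mature/(mature + precursor) for mutant and wild type. Unless mature protein is negligible, I can't credit colony changes to the precursor alone, and I'll need another host or construct.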